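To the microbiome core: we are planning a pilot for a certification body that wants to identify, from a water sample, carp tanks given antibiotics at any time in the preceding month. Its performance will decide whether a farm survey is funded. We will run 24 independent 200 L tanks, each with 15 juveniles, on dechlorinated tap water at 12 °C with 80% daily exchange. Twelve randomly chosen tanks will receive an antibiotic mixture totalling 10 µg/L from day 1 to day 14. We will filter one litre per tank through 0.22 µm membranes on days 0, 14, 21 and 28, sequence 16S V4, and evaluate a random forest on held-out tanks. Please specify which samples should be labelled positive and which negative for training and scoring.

The tempting scheme is to call only the treated day 14 samples positive, because those are the only ones taken during dosing. With 80% daily exchange, a week leaves about 0.001% of the dissolved drug, ignoring release from fish and surfaces. A bacterium suspended in your day 21 sample has probably met almost no antibiotic, and unless its lineage grows quickly it is a recent arrival from the tap, the tank wall or a fish. The water community could therefore look normal again, although gut and biofilm communities may keep shedding an altered population.

Would that justify labelling the later samples negative, or dropping them? Your client is asking about treatment in the preceding month, and on days 21 and 28 those tanks were dosed just 7 and 14 days earlier. If the signal has washed away, those are real misses that the funder needs to see. Relabelling would reward the model for clearing exactly the tanks it is meant to catch.

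Day 0 goes the other way. Tanks assigned to treatment have received nothing yet, so they are negative, assuming the fish arrive without recent treatment. Holding out whole tanks already prevents the forest from scoring well by recognising an individual tank. It could still gain credit by recognising a young community, though, since every day 0 sample is negative.

So label the twelve treated tanks positive on days 14, 21 and 28, giving 36 samples, and label all day 0 samples and all later control samples negative, giving 60. Use those labels for both training and scoring. Report performance separately for each later day against controls from that same day, and base the funding case on days 21 and 28, stating that detection beyond two weeks after withdrawal is untested. I am confident of these labels, while whether the signal persists remains open.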